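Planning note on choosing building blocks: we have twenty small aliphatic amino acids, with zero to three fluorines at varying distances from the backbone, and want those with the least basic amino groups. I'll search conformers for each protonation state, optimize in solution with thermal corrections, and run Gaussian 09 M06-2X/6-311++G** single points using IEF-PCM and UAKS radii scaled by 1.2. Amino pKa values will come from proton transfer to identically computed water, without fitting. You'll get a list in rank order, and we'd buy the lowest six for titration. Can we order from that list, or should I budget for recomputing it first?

Do I trust the absolute pKa values? No. A continuum describes water and hydronium poorly, so they could be off by several units. But that reference contributes the same term to all twenty compounds. It cannot change their order.

Could the cavity model treat fluorinated members differently? UAKS folds hydrogens into their heavy atoms, while each fluorine gets its own sphere. Solvation errors may therefore vary with fluorine count. Yet each side chain appears on both sides of its own deprotonation, so much of that error cancels. The largest remaining error sits at the ammonium group, which they all share. I expect it to shift or stretch the scale more than scramble it.

Is the real signal large enough? A fluorine two carbons from nitrogen typically lowers the pKa by well over one unit. More fluorines add to the effect, and distance weakens it. This functional and basis should capture that trend. Your conformer search covers contacts between fluorine and ammonium. Compounds within a few tenths of a unit may swap, but exchanging sixth and seventh costs little when you will titrate anyway.

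Am I comparing the same reaction throughout? Gas phase optimization could collapse the zwitterions, but you optimize in solution, where they should survive. A continuum can still favour the uncharged tautomer too much, especially for weakly basic amines. So I would glance at the final structures to confirm that each value connects the zwitterion to its anion. That needs no new calculation.

I am fairly confident the list will pick out the least basic group, with some uncertainty at the cutoff. Order the lowest six from it, without budgeting for recomputation.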